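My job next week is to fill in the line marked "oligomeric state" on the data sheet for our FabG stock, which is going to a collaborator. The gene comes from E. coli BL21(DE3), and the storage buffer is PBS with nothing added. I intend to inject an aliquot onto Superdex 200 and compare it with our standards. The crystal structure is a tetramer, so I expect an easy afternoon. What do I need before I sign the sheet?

I should weigh the particles, using mass photometry near 100 nM and native mass spectrometry at several concentrations from 0.15 to 40 µM. A tetramer-sized peak would only flatter my expectation, because this strain's FabG elutes that way when unreduced while being mostly hexamer. That hexamer needs an intersubunit disulfide and Cys167, where K12 has arginine. First, then, I'll read our construct's sequence and run gel lanes with and without β-mercaptoethanol. If reduction removes an upper band, I'll take the masses with and without DTT. I'll sign for the species I weigh, even if the column disagrees.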